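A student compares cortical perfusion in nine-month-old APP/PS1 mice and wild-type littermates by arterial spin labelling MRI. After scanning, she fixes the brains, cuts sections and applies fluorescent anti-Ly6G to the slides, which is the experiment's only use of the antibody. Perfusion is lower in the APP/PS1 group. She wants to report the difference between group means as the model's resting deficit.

**Question 1. When can neutrophil labelling distort a comparison of blood flow?**

It can do so when anti-Ly6G is circulating during the measurement. Even about 0.1 mg/kg, which spares neutrophils, can raise flow in amyloid mice, probably by loosening cells lodged in capillaries. Wild-types have few blockages to clear, so dosing everyone equally still narrows the gap. Support for this is limited and laboratories disagree, so anyone labelling in vivo should check flow before and after injection in both genotypes.

**Question 2. Could that have happened to this student's measurements?**

It could not. The antibody touched only fixed sections, after all scans were finished. No living mouse was exposed, so the perfusion values describe untreated animals.

**Question 3. How should she calculate and report the deficit?**

She should proceed as planned. Taking one perfusion value per mouse, she calculates 1 − (APP/PS1 mean)/(wild-type mean) and gives a confidence interval. This is the model's resting deficit, and it needs no antibody calibration, correction or caveat.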